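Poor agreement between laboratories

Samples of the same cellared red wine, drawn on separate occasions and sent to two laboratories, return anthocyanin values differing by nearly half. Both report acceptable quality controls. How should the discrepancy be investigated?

Start by sending both laboratories the same sample, because separate draws may really differ. Barrels diverge considerably, and anthocyanins decline with age.

- Check whether the draws came from the same vessel, how far apart they were, and how they were stored. After a year in new oak, barrels of matching color can differ this much by bisulfite bleaching, because its subtraction magnifies modest differences.
- Compare methods, standards and units. HPLC usually reads well below bisulfite bleaching in aged wine, which could explain the entire gap despite good controls.
- Mix one draw, fill small bottles completely, and ship blind duplicates cool and dark for analysis on the same day.

If the results agree, sampling or storage was responsible, so use composites in future. If they differ under the same method, compare raw absorbances, dilutions and reaction times, then use a third laboratory if necessary. Keep to one laboratory and method for trends.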